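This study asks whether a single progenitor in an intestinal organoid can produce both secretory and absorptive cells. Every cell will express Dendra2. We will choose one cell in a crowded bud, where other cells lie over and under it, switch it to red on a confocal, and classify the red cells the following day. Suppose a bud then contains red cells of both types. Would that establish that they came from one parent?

Ordinarily one would convert at 405 nm and treat all red cells as a clone, but that light can mark cells at other depths. Two red cell types could then reflect two parents.

Simultaneous blue and red illumination, called primed conversion, can isolate one Dendra2 neuron in larval zebrafish spinal cord. In organoids, both the stray marking and this remedy need checking.

In spare buds, we will convert several cells by each method at our working depth, match them for unsaturated red brightness, and examine side views immediately. For primed conversion we will copy the working setup: a 60x NA 1.30 silicone lens, a target near the coverslip, and 473 nm at 2–4 µW together with 635 nm at 1–2 mW at the sample. A 4–5 µm circle will be scanned at 2 µs per pixel for several seconds to a minute.

We will switch only if primed conversion alone leaves neighbors clean, keep 405 nm if both do, and move shallower if both spread. Only buds that start with one red cell will count as evidence of shared parentage.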